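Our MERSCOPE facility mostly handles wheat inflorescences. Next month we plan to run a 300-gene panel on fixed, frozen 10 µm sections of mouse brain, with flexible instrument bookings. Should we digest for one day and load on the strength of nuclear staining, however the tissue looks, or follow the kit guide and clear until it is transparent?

A pass-or-fail rule based on appearance is risky when some good samples can never pass. Requiring 50% virus inhibition, for example, dismisses real antibodies whose effect levels off lower.

That problem needs a sample unlike those the rule was made for. Your wheat is one: it stays visible yet gives good data, probably because cell walls survive digestion. That is why it gets a fixed day of enzyme and an enzyme-free hold, and is judged by DAPI staining and autofluorescence after photobleaching.

Mouse brain, however, has no cell walls and is just the material the guide was written for. Lingering opacity there is a sensible sign of unfinished clearing. Take your second option, and clear until transparent as the manufacturer directs.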